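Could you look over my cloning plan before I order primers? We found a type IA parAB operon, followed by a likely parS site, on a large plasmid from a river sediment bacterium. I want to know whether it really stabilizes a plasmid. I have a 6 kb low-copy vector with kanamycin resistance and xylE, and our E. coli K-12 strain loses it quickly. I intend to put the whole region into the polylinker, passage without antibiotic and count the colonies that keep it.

Retention counts reflect everything an insert does to a plasmid, including harm. Type IA ParB loads at parS and can spread over kilobases, so on your vector it may silence replication or marker genes. A working cassette could then look inactive. Terminators do not stop spreading, and spacers are uncertain, so confine ParB with bound LacI.

1. Flank the complete operon, its promoter and parS with one symmetric, high-affinity lac operator per side. Leave the origin, replication genes, marker and xylE outside.
2. Put lacIq on the backbone. This matters most, because with operators alone retention can stay near empty-vector levels, whereas extra repressor can leave most cells carrying the plasmid.
3. Omit IPTG and other lac inducers.
4. Passage empty and cassette vectors, each with and without lacIq, in three independent cultures. At 0, 20 and 40 generations, divide plasmid-bearing colonies by all colonies on nonselective plates.

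Support for this design is narrow, and the blocking is inferred, so keep all four constructs and check copy number by qPCR. Stabilization only with lacIq suggests that spreading was hiding partition activity.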